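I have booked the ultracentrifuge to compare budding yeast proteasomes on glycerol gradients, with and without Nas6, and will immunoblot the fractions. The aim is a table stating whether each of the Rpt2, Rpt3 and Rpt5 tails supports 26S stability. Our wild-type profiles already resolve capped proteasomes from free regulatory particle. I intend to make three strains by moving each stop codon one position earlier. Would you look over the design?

Move each stop three codons earlier, eliminating the entire HbYX motif. Your current design would reveal Rpt3 and Rpt5 but probably put a false "no" beside Rpt2, which becomes detectably sensitive to Nas6 only with the complete deletion. Changing the separation method does not fix an allele that retains function. All three strains will be viable and provide enough 26S.

Keep ATP and magnesium in the extracts and gradients, and compare treated with untreated profiles for movement of regulatory particle into the free fractions. Expect Rpt2 to shift least, and raise Nas6 toward 10 µM if necessary, alongside wild type.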